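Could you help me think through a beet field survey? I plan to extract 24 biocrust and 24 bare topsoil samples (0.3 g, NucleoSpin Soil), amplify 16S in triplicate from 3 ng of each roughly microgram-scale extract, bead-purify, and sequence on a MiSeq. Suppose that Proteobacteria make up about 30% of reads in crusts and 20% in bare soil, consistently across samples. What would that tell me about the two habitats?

Let's follow a sample along the bench and ask what each step adds or removes. The beads, lysis buffers, columns, tubes and water can all contribute bacterial DNA, often from Proteobacteria. But a microgram of soil DNA represents very roughly a hundred million genomes, while kit background is typically orders of magnitude smaller. Taking 3 ng dilutes both together. The polymerase and primers then add perhaps tens to hundreds of 16S copies to roughly a million from the soil. To move 20% to 30%, purely proteobacterial contamination would have to supply an eighth of the reads, and selectively in crusts. We can dismiss that.

Next, bead beating also opens algae and mosses, and the primers may amplify their organelles. Mitochondrial reads can be classified as Alphaproteobacteria, while chloroplast reads swell the denominator. Mitochondria would again need to supply about an eighth of crust reads to create the whole gap. That is unlikely, and routine removal of organelle sequences settles it.

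Finally, could the chemistry treat the habitats differently? Crust polysaccharides and soil humics can inhibit PCR, and clay can retain DNA, but inhibitor removal and the large dilution leave little reason to expect a ten-point taxonomic shift. Lysis and primers favour some taxa, largely in the same way in both groups. The cleanup beads and flow cell see amplicons of nearly equal length, so they have little to discriminate on.

So we would read this as a real habitat difference: Proteobacteria make up about ten percentage points more of the 16S pool in crusts, a 1.5-fold relative enrichment. That fits a surface supplied with fresh carbon by phototrophs, although the survey doesn't establish the cause. It also doesn't establish more cells per gram or greater activity. We would next see which families drive the difference, adding 16S qPCR if absolute abundance matters.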